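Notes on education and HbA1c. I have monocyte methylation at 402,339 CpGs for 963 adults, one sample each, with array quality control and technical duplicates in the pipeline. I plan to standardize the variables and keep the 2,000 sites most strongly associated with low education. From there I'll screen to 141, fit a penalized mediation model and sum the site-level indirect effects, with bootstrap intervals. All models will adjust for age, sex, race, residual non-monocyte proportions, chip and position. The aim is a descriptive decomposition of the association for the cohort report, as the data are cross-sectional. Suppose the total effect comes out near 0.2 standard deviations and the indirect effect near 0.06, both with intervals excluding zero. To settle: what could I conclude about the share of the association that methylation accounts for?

A monocyte circulates for only a few days, carrying methylation largely set in the marrow, while HbA1c records months of glucose exposure. Its marks should survive ordinary handling, but they could reflect glucose as well as influence it. Your descriptive framing accommodates that.

The larger risk is which marks get counted. The cell carries correlated methylation at many sites, and your pipeline keeps a few representatives and shrinks their coefficients. Your first cut retains 0.5% of sites, so chance alone could fill it with correlations of roughly 0.1. If a selected site's outcome coefficient is roughly 0.05, it contributes 0.005, and a net dozen such sites supply your whole indirect effect. Meanwhile, screening and shrinkage discard real, diffuse contributions. Another reasonable method could plausibly halve or double the sum. Bootstrapping the chosen sites misses selection uncertainty, and even repeating selection leaves the method's bias.

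You can report that this pipeline assigns about 30% (0.06/0.2) to the selected sites, but you cannot conclude that methylation accounts for 30%. Repeat all selection within each resample, estimate effects in held-out participants, and compare sparse, dense-shrinkage and component-based methods. Report the range, treating the share as undetermined unless they agree.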